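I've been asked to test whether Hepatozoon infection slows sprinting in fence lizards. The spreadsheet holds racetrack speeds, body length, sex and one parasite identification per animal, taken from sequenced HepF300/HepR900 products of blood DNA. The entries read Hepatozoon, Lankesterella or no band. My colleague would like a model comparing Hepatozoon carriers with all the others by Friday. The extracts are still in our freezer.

Each identification comes from whichever template dominated the PCR. In mixed infections, these Hepatozoon primers favor eimeriorinids like Lankesterella, often leaving a spotless trace. My comparison group could therefore contain hidden carriers, distorting any speed difference.

Before modeling, I'll recode the Lankesterella animals as Hepatozoon unknown and retest their extracts by hemogregarine-specific PCR or melt-curve qPCR. Gamonts on a smear would also count as positive, but only a negative molecular retest moves one into the comparison group. If any remain unresolved, I'll fit the model with them assigned each way.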